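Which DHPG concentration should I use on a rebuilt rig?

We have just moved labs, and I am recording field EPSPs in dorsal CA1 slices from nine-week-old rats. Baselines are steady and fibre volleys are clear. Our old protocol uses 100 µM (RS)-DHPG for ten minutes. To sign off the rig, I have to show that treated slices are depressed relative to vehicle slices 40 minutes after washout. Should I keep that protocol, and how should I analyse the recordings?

Most people would reach for 100 µM for ten minutes, and that is the right choice here.

That concentration causes trouble when someone wants the largest possible long-term depression (LTD), or wants to compare that capacity between groups. It gives only about half-maximal LTD in adult rat CA1, so a dorsal maximum calls for about 1 mM, checked at 3 mM. Your sign-off asks only for depression relative to vehicle, and a reliable, submaximal response does that job.

1. Cut all slices the same way and keep the first four or so complete ones from the dorsal end, since origin and cutting method affect the size of LTD. Allocate slices from each rat to both drug and vehicle.

2. Make up 100 µM by bringing 200 µL of a 10 mM aqueous stock to 20 mL with saline. That dilutes the saline by just 1%. Put the same amount of water in the vehicle solution.

3. Once the baseline is stable, record an input/output curve from one to ten times the threshold stimulus. Keep temperature, flow and any blockers the same in both conditions.

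4. Apply drug or vehicle for ten minutes, wash for 40 minutes and repeat the curve. Check that the fibre volleys have held steady.

5. For each curve, fit a line to field EPSP slope against fibre volley amplitude. Then calculate LTD (%) = 100 × (1 − gradient after / gradient before).

6. Average the slices within each condition for each rat, and report the paired difference between drug and vehicle with its confidence interval.

Expect a modest lasting depression in dorsal tissue, very roughly a fifth to two-fifths. That is only a loose guide, and your own recordings from before the move are a better benchmark. If vehicle slices stay stable and treated slices are clearly depressed, sign off the rig and record the result as LTD induced by 100 µM (RS)-DHPG.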